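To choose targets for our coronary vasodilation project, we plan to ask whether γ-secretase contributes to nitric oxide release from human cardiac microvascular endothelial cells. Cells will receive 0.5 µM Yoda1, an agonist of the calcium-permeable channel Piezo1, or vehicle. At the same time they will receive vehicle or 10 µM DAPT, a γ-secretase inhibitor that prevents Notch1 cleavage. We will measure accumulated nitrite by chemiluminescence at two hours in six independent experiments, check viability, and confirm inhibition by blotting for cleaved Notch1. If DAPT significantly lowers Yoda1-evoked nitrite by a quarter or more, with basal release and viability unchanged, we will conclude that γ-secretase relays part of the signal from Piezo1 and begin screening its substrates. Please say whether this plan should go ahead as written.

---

Your decision rests on what a fall in evoked nitrite would mean, so I will work through how one could arise. Dying cells or a general loss of nitric oxide synthesis could produce it, but unchanged viability and basal release argue against both. Interference with nitrite detection should likewise show in the wells given DAPT alone.

Timing is another candidate. Piezo1 opens quickly, whereas DAPT must reach its enzyme, so simultaneous addition could miss an early contribution. That would shrink an effect, however, and could not create the positive result that launches your screen. Two hours is also short for a large transcriptional response, but cleavage could act without transcription, and you aren't claiming otherwise.

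The harder question is whether DAPT could weaken the stimulus itself. Yoda1 is a hydrophobic modulator of a channel sensitive to its lipid surroundings, and from general knowledge, 0.5 µM is a submaximal dose. You would be adding a twentyfold excess of another hydrophobic compound alongside it. Any reduction in Yoda1 availability, binding or channel gating could lower evoked nitrite while sparing basal release and viability. The cleaved Notch1 band would still disappear, because DAPT would still inhibit γ-secretase. Every criterion could therefore be met without the enzyme relaying anything. I don't know that DAPT does this, but your design cannot exclude it, and a substrate screen is an expensive way to find out.

Calcium entry separates these explanations. A relay downstream of Piezo1 should leave the initial calcium rise intact, while interference with channel activation should blunt it.

I am fairly confident that the plan needs amending before it can support your conclusion. Measure the first minutes of the Yoda1 calcium response with and without DAPT, using the same doses and simultaneous addition. If nitrite falls, reproduce that with a chemically unrelated γ-secretase inhibitor at a low dose that blocks Notch1 cleavage. Start screening substrates only if calcium entry is preserved and both inhibitors reduce evoked nitrite.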